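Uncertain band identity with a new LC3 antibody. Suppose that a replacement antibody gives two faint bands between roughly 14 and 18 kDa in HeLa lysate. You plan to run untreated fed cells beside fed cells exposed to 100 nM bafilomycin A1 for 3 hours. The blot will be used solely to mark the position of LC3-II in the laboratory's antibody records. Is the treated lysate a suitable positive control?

Yes. Bafilomycin blocks lysosomal degradation and makes LC3-II accumulate, which is exactly what you need to locate it.

This lysate would cause trouble as a negative control for Beclin 1 serine 90 phosphorylation, because the same treatment induces that signal in fed HeLa cells. Your blot, however, only identifies a band. You are drawing no conclusion about upstream signaling or the rate of flux, so the phosphorylation has no bearing on the result. Starved cultures and antioxidant controls are unnecessary.

1. Load equal protein from the two lysates beside a low-molecular-weight ladder on a 15% gel.
2. Transfer to 0.2 µm PVDF and probe with the new antibody.
3. Look for the faster-migrating band, usually near 14 to 16 kDa, that strengthens after treatment. LC3-I runs just above it.

Record the lower, enriched band as LC3-II and keep aliquots of the treated lysate as your positive control.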